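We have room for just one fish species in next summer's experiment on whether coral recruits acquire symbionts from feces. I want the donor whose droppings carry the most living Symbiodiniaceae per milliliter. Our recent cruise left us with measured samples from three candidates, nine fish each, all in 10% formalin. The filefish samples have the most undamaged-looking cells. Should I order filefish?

Rescore those vials first, because undamaged-looking cells may have been dead when collected. Even after 10% formalin, trypan blue reportedly colors only the Symbiodiniaceae that were already dead, leaving the rest golden-brown. Stain aliquots for five minutes at a final 0.16%, count brown cells in a hemocytometer, and correct for dilution by fixative and dye. Rank the species by mean live density across fish. Validation is limited, so confirm that healthy symbionts stay brown and heat-killed ones turn blue after similar fixation and storage. Then test the winner's fresh feces for growth.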